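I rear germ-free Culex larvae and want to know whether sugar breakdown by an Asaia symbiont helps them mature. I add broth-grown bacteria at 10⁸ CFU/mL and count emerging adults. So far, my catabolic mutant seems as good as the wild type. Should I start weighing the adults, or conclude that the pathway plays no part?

Lower the inoculum first. That many cells may deliver ready-made nutrients that hide the defect, and weighing adults leaves this supply untouched. Compare washed mutant and parent at 10³ and 10⁸ CFU/mL together, raising the low dose only if the parent needs it. Plate water and fourth instars to check that both strains multiply and colonise equally. Fewer adults only at the low dose, with normal counts, suggest a masked metabolic contribution. The evidence comes from Escherichia coli fatty acid mutants in Aedes aegypti, so your pairing needs this direct test.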